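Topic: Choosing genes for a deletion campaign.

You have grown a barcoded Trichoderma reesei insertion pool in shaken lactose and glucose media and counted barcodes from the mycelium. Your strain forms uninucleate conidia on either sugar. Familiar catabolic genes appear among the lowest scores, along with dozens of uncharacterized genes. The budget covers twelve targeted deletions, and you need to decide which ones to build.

Most people would sort by mean fitness and take the bottom twelve. Plot the replicates against each other first. Scores from submerged mycelium can correlate at only about 0.1 even when familiar genes behave, possibly because chance differences between germlings persist in hyphae that never remix.

If agreement is poor, repeat the screen from spores to spores, where about 0.6 is a reasonable expectation. Divide fresh conidia from supplemented rich agar among a starting reference and replicate minimal plates containing 1% lactose or 1% glucose. Once new conidia mature, collect and mix them within each replicate, then count barcodes.

Average log2(final share / reference share) over each gene's barcodes. Shortlist genes scoring below −1.5, with score divided by standard error below −3, against both the start and glucose. The glucose comparison removes general sporulation defects. Spend your deletions on genes backed by several insertions or both formats.

The advantage of plates is not established across species, so verify replicate agreement and known mutants in a small run.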